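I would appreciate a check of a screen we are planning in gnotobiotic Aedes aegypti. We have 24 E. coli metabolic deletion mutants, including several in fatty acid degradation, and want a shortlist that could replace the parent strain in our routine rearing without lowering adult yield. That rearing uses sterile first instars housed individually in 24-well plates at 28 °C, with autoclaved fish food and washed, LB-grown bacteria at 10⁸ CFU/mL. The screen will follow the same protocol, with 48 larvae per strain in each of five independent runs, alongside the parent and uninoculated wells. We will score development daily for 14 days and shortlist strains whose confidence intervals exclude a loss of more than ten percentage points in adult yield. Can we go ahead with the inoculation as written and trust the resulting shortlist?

What must this screen predict? It must identify strains that give acceptable adult yield in your routine rearing, and it uses that same diet, dose, housing and temperature. That match disposes of most of my concerns.

Could the heavy inoculum mask a metabolic defect? Yes, because 10⁸ CFU/mL might supply enough bacterial material even from a strain that grows poorly, and fish food may replace missing metabolites. That would matter if you were asking which genes larvae depend on. Here, a defect masked in the screen should also be masked in routine use.

Could the mutants settle at different densities despite equal inocula? They could, since growth on the food is balanced against death and larval grazing. Fatty acid degradation mutants might persist less well or leave different lipids available, and denser growth might even harm larvae by depleting oxygen. But these effects are part of each strain's performance, so I would not correct for them. Washing limits LB carryover, and any stored nutrients will also be present in routine rearing.

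Could contamination make a poor strain look good? The uninoculated wells should reveal any general failure of sterility, because axenic larvae ordinarily stall under these conditions. Individual housing and five runs limit the influence of sporadic events.

Is the screen large enough? Each strain gets 48 × 5 = 240 larvae. Assuming 85% yield in both groups, the standard error of the difference is √(2 × 0.85 × 0.15/240) ≈ 0.033, giving a 95% margin of 1.96 × 3.3 ≈ 6.5 percentage points. Variation between runs could widen that, but imprecision mainly excludes acceptable strains under your rule. A borderline strain could occasionally pass among 24, which is tolerable for a shortlist.

Would I go ahead? Yes, I would inoculate as written, calculating the intervals from comparisons with the parent within each run. I expect many mutants to match the parent, and I am fairly confident the shortlist will hold for adult yield under this protocol.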